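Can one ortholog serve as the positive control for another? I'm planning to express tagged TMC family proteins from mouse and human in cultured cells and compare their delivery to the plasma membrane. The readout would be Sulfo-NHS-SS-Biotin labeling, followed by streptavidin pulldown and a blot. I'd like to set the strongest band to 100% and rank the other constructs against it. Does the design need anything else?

Your ranking assumes that different proteins take up a lysine-directed label equally well at the surface, and that is unsafe in this family. In PIEZO1-knockout HEK293T cells, Fyn-tagged human TMC1 and mouse TMC2 label well. Fyn-tagged mouse TMC1 labels weakly, even though it reaches the surface and produces mechanosensitive currents. Other cell types remain an open question, so test each construct in yours:

1. Inspect its predicted structure for free extracellular lysines.
2. If a version of that protein from that species is known to reach the surface, use it as your positive control and check that it labels.
3. Above all, biotinylate and image the construct alongside a retained control, such as TMC1 without Fyn.
4. Quantify the confocal images with the Manders coefficient, using EGFP-CAAX to mark the plasma membrane. On average, roughly half the marker signal should overlap Fyn-tagged mouse TMC1 or TMC2, versus 1% or less without Fyn. This neither measures the share of protein at the surface nor proves insertion.
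5. Blot isolated plasma membranes. Look for an increase over the retained control, which also gives a signal.

Why would mouse TMC1 label so poorly? The cause is unproven, but the reagent may be unable to reach its extracellular lysines. Predicted structures put six of the seven too close to the membrane in both species. The seventh, K482, would be tied up in a salt bridge that human TMC1 lacks.

So drop the ranking and judge each protein against its own control. Keep biotinylation wherever it clearly separates the pair, and suspect delivery where neither labeling nor imaging does. Where only imaging separates them, keep the construct pending fractionation, and add intact-cell staining of an extracellular epitope if you need to claim insertion.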